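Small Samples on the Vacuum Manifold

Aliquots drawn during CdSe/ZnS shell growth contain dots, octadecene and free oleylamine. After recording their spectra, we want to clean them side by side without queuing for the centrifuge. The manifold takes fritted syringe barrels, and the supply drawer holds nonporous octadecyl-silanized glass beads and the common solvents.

Most people would crash the dots out with ethanol, but the resulting clumps lack any grip on beads.

1. Find each packed barrel's VE, the volume removing 99.5% of a dye pulse, to size the washes.
2. Prewet and load with methanol, so immiscible oil films the beads and traps the dots.
3. Draw through 2 VE of methanol to clean that film.
4. Only now apply 0.5 VE of ethanol, because this stronger extractant can also free dots.
5. Release them with hexane.

This format is unproven, so inspect the waste for fluorescence.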